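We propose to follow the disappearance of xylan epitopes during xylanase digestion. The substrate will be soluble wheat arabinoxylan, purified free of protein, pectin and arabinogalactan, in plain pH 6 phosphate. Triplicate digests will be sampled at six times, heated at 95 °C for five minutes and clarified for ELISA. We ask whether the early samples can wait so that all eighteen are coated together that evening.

Review: This schedule relies on a heat stop leaving the analyte as it was. That cannot always be assumed, because heating may take the least stable components out of a mixture with little outward sign. Liquid from un-pretreated grass digests can lose much of its arabinogalactan and rhamnogalacturonan-I signal this way, probably because those glycans come down with attached proteins.

Such a loss requires those glycans to be present, and this substrate contains neither. Nor is the arabinoxylan tied to any protein that could pull it down. The intended casualty is the enzyme, and inactivating it is what allows the early samples to wait.

I support the schedule as written. Heat each sample as soon as it is taken, clarify it, and coat all eighteen together that evening.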